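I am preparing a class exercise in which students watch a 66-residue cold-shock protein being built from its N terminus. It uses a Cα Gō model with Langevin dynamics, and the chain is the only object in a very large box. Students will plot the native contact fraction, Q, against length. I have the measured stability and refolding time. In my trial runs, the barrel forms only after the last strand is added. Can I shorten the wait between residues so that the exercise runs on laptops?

Yes, that is reasonable. Rapid addition can produce spuriously high Q when a chain grows inside a ribosome tunnel, where residues seem to jam together if they cannot move outward in time. Your box contains only the chain, so nothing obstructs its expansion. You can use the normal expectation that quicker growth will reduce Q or leave it unchanged.

I would prepare the exercise as follows.

1. Set the contact energy so that the complete protein has the measured folding free energy at your chosen temperature. Leave it there, since stronger attractions could stabilize fragments that ought to be unfolded.

2. Refold the full chain from several unfolded conformations to obtain its simulated refolding time. Divide this by the measured refolding time and multiply by the real translation time per residue. The result is a reference interval that keeps synthesis and folding in proportion.

3. Generate a reference curve at that interval on your own machine. A few dozen independent trajectories will provide mean Q and its standard error at each length.

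4. Shorten the wait to suit the laptops and compare the resulting curve with your reference. Since the barrel forms only at the end, expect little change. If Q falls, local structure such as a hairpin is probably running out of time to form, so lengthen the wait or explain the lag to the class.

5. Continue each trajectory for several simulated refolding times after the final addition. This matters most for your exercise, because nearly all the folding happens then, and stopping early would leave students with unfolded proteins.

6. Have the students use different random seeds and pool their curves, since individual trajectories are noisy.

You do not need to allow extra time for outward transport or test for packed residues. Folding time is what limits your speedup.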